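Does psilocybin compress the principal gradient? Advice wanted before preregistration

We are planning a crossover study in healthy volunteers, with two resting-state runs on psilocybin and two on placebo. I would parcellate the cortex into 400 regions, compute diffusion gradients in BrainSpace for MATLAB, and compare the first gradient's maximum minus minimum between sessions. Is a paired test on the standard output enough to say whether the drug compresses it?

Best answer: That can be your primary test, but register some alternative embeddings with it, especially if you would interpret a null result.

The reason comes from anaesthetised macaques with about 80 cortical regions. There, a cosine kernel or a higher density yields significant narrowing in more conditions than the defaults do, while alpha makes no difference to the conclusions. It has not been established that any of this holds for people, 400 parcels or psychedelics. You therefore need to check all three settings, including alpha.

1. Specify the primary pipeline, for example the default normalized angle kernel with 10% of connections retained and alpha 0.5.

2. Add five variants, changing one thing at a time: cosine, 50% density, 90% density, alpha 0.1 and alpha 0.9. Note that BrainSpace asks for sparsity, so densities of 10%, 50% and 90% are entered as 90, 50 and 10.

3. Calculate the range for every run under all six pipelines, keeping preprocessing identical.

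4. For each pipeline, divide the mean within-person drug difference by the run-to-run standard deviation, pooled within person and session. Raw ranges change scale with the settings, and one test can scrape past significance while another narrowly fails with much the same effect.

5. Examine head motion, which may differ on the drug, and check whether any graphs are disconnected or nearly so. Repeat step 4 in low-motion runs with well-connected graphs.

6. If a variant consistently produces a bigger effect in the same direction in those runs, make it the registered choice for a follow-up. Otherwise, stay with your original pipeline and do not call any variant more sensitive. Where they disagree, say that the finding depends on the analysis settings.

For your preregistration, list one primary pipeline and five variants, and commit to publishing all six whichever way they come out.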